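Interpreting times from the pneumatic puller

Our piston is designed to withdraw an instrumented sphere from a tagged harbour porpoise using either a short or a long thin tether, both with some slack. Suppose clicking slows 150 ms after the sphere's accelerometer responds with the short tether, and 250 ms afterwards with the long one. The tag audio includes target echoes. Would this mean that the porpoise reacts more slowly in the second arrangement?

Those readings alone would not show that. With a slack tether, accelerometer onset can come about 100 ms before echo range reverses. The figure is weakly established, and your two arrangements may have different gaps.

1. Synchronise sensor and tag, then stack the echoes by click, because this displays what was available to the porpoise.
2. For 10–20 pulls per tether, mark onset, the first deviation in echo range or level, and reversal. The middle mark matters because the gap may hold either unnoticed tightening and rotation or detectable movement.
3. Report latency from each mark, since a difference that disappears with echo timing could come from the rig alone.
4. Where the lead is large, compare a few strokes that only take up slack with no-pull trials, because take-up might itself be a cue. If it draws extra responses, remove it or give latency as a range.
5. Accept the onset-based difference if the gaps between all three marks match across tethers, because they then cancel. If they differ and take-up is ignored, compare latencies from the first echo deviation, or from reversal where the two nearly coincide.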